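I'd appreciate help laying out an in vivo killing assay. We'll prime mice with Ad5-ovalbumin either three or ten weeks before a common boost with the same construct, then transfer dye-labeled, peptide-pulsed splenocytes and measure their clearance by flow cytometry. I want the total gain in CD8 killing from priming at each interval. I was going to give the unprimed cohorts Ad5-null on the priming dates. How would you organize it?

Give each interval a buffer-then-vaccine cohort as its main reference. Ad5-null usually depresses the CD8 response to a later Ad5 vaccine in mice, so your proposed controls would tend to inflate the gain.

Keep the null-first cohorts, and add buffer-only recipients to define zero killing. Assay two weeks after boosting. Since the effect varies among labs, check null-first minus buffer-first killing at each interval, with a two-sided confidence interval. For your answer, subtract buffer-then-vaccine killing from prime-boost killing, and rank the intervals by that gain.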